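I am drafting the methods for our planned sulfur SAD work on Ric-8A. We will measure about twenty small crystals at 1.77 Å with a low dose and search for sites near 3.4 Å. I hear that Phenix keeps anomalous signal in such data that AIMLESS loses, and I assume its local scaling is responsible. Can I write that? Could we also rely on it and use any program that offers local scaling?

No, that explanation is too uncertain to state as fact or to choose software by. The effect itself is solid. For Ric-8A with little radiation damage, AIMLESS on mostly default settings leaves a half-set anomalous correlation near zero, and SHELXD finds hardly any true sulfurs. Putting the same measurements through phenix.scale_and_merge gives a strong correlation and roughly nine sites in ten.

Local scaling could be responsible, but so could the way observations are weighted or outliers are rejected. Another program with local scaling therefore need not behave alike, and how XSCALE or a tuned AIMLESS would compare is unsettled.

Build your protocol on phenix.scale_and_merge itself. Give it every unmerged data set, including those with no apparent signal of their own. Search with SHELXC/D, cutting where d″/σ drops to about 1.3–1.4 and allowing up to 10,000 trials, then confirm the sites by density modification.

In the draft, write: "All data sets will be combined with phenix.scale_and_merge, which preserves weak Ric-8A anomalous signal lost in largely default AIMLESS merging."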